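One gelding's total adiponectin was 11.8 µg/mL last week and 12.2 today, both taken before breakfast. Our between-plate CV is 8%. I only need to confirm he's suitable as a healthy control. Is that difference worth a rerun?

No, it isn't worth a rerun. The difference is 0.4 µg/mL, or about 3%, which is well within your 8% between-plate CV. Record both results and use 12.0 µg/mL as his baseline.

That concentration is generally reassuring, although cutoffs depend on the assay, so compare it with your lab's reference interval. Adiponectin alone doesn't establish that he's healthy, so if you haven't already, confirm the following:

1. He has a normal clinical examination, no history or hoof signs of laminitis, and no recent illness or corticosteroid treatment.
2. His body condition is about 4 to 6 out of 9, with a cresty neck score below 3.
3. His resting insulin and glucose are normal. If your controls must be free of insulin dysregulation, add an oral sugar test, because resting insulin misses some cases.
4. His ACTH is within the seasonal range, if he's over about 15 or has signs of PPID.

If those are fine, enrol him and keep taking his samples before breakfast, as you have been.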